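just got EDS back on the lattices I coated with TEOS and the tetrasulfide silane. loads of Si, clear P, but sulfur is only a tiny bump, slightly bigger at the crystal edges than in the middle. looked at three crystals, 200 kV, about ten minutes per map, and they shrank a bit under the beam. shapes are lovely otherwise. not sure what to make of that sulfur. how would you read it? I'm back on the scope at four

My best bet is that you have mostly ordinary silica with a little tetrasulfide incorporated. That silane is bulky, poorly soluble in water and generally slower to react, so TEOS can build most of the coat even as the minor ingredient, leaving it behind or to deposit late, near the surface. However, the shrinkage means beam damage, and ten minutes at 200 kV could also have driven off sulfur. For scale, 10 mol% tetrasulfide silane, fully incorporated, would give an S/Si atomic ratio of about 0.36, which is an obvious peak.

At four, test for beam loss first. Pick a fresh, thin crystal, focus elsewhere, lower the current, and collect fast frames over the whole crystal, saving them separately. Compare summed spectra in 30 to 60 second blocks. If S/Si starts high and falls, your maps understated it, and you should pool short exposures from several crystals, using a cooled holder if available. If it is low from the start, poor incorporation is likelier.

I wouldn't call the edges a sulfur-rich skin yet. Compare background-subtracted S/Si from summed edge and center regions, since thickness and noise can both mislead with such a small peak. Take a spectrum of nearby empty film too, to catch silane residue. Avoid molybdenum grids, whose L line overlaps sulfur at 2.3 keV, and bring a TEOS-only sample if you have one. If that shows the same bump, you have no evidence of incorporation.

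If sulfur really is low and you want degradability, keep the priming step but omit TEOS, which can form an uncleavable network. Raise the tetrasulfide dose and, if needed, the time until the coat protects, watching for droplets. If you only need more sulfur, prehydrolyze the silane separately in a little ethanol and water, then add it before the TEOS.

TEOS doesn't dominate in every system, so check whether this batch degrades. Put some crystals in fresh 10 mM neutralized glutathione at 37°C before you go, alongside buffer-only and TEOS-only controls. Over the next few days, wash aliquots into magnesium-free TAE for at least three hours, since magnesium can hold a lattice together after its coat fails. Selective breakdown would tell you there is enough sulfur to do the job.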